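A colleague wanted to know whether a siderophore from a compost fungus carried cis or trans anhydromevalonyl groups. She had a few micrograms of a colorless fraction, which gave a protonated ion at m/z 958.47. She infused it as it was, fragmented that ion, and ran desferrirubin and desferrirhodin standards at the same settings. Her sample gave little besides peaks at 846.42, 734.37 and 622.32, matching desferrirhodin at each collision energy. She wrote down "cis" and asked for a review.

Her assignment is sound. Direct spectral matching fails for these siderophores when the selected ion contains iron, because the cis and trans complexes fragment much alike. Such a sample has to be treated with 8-hydroxyquinoline before its spectrum can settle the geometry.

Her precursor, however, was at m/z 958.47, which is the protonated free ligand. The iron complex would appear 52.91 Da higher, near 1011.38. There is no iron to remove, and an extra treatment would only cost material.

The comparison can therefore be read as usual. Her three fragments are successive losses of anhydromevalonyl groups, at 112.052 Da each, and a sparse spectrum dominated by that series is expected of the cis ligand. The trans ligand would give a richer spectrum with a strong peak at 828.399, from loss of hydroxyornithine with all three acyl groups retained. She has already checked that the match holds as the energy changes.

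She should go ahead and report the compound as desferrirhodin, with cis geometry assigned by MS/MS against standards.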